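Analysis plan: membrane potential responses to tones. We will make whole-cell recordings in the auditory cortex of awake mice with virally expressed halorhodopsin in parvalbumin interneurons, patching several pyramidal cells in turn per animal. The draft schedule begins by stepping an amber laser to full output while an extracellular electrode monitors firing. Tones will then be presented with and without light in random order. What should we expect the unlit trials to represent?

Before any illumination, we will record spontaneous firing and reference tone responses on the extracellular electrode. Unlit trials will count as normal cortex only while they match this record.

Strong halorhodopsin silencing of interneurons in this preparation can abolish sound responses and leave activity lastingly bursty. After the drafted calibration, every cell might therefore come from altered cortex. Random ordering would hide this, because both trial types would share the change. The evidence is one lab's unquantified observation, and results differ between labs, so we will check each mouse.

We will replace the opening series with brief pulses in silence, starting dim and stopping at the first clear rise in spontaneous firing. Our working range will be a 25–100% increase, which does not guarantee safety. Firing will set the dose, since brightness does not equal silencing strength.

After calibration and after the last cell, we will compare light-off rate, burstiness and tone responses with the initial record. If they shift persistently, we will exclude the later cells and first try less light in an unexposed mouse.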